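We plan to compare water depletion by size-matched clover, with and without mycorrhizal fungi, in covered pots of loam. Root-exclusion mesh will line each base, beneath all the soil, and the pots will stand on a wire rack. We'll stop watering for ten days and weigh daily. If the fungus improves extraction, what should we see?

You should be able to read this directly, once we've settled whether the apparatus interrupts the flow being measured. A divider can exaggerate a treatment's benefit by cutting the controls off from their supply. Drying loam can do this at a mesh, probably by shrinking away, so that hyphae seem to add water when they may only be restoring ordinary flow.

That requires soil water on the far side of the mesh. Yours has only air beneath it, and the roots in both treatments occupy one undivided body of loam.

If the fungus improves extraction, expect colonised pots to lose more weight from the same starting moisture. Subtract the mean control loss from the mean colonised loss, and report that difference with its uncertainty.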